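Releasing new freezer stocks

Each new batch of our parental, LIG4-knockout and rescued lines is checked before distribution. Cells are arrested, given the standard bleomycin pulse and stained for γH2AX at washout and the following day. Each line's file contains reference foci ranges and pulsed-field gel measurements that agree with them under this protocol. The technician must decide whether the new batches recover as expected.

The usual check is to count residual foci, which can flatter a mutant that loses its signal while retaining breaks. That concern applies to genotypes never checked physically. All three lines here have matching gel data, so counting is sufficient.

1. Keep the standard dose and timing, because the validation covers those conditions.
2. Confirm induction at washout, so that failed treatment cannot resemble recovery.
3. Subtract vehicle counts from next-day counts to remove background.
4. Release batches within their reference ranges, since those ranges reflect measured breakage.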